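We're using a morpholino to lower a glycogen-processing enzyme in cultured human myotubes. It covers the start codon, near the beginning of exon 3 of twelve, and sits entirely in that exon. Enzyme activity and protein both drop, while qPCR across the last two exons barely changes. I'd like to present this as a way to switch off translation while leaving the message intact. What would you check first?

Check whether exon 3 is still there. Morpholinos inside internal exons can trigger skipping even when they cover the start codon, and your distant qPCR would count the shortened message as intact. At your working concentration, run RT-PCR from exon 2 to exon 4 alongside control-treated cells, and sequence shifted bands. Look for longer products too, excluding DNA with DNase and a reaction lacking reverse transcriptase. Retargeting to an exon junction would need the same test, as limited evidence shows that roughly 12 consecutive paired bases can cause intron retention.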